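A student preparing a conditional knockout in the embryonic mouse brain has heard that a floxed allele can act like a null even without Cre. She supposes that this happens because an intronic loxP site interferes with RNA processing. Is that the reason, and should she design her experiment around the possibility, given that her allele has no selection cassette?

**1. Is her explanation right?**

It could be, but it has not been shown. The effect itself is real: a cassette-free Lhx5 allele causes null-like forebrain defects without Cre. Too little functional protein is the probable cause, and an accidental targeting mutation could explain that equally well.

**2. Should she plan around it?**

She should plan for the effect, whose frequency in other lines is unknown, without assuming a mechanism. RNA assays can mislead, since that allele's transcript persists where protein staining is undetectable. Cre;fl/+ controls conceal the fault behind their wild-type copy. She should examine a few Cre-negative fl/fl littermates beside stage-matched wild-type, Cre;fl/+ and Cre;fl/fl embryos, scoring anatomy and staining for protein before the structure would disappear.

**3. What should she conclude?**

Normal protein and anatomy without Cre let her assign defects unique to Cre;fl/fl to the recombined lineage. If Cre-negative homozygotes are affected, she should exclude an inherited deleted allele by PCR and then report the floxed allele as impaired. If they equal the conditional mutants, she should abandon the tissue-specific claim.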